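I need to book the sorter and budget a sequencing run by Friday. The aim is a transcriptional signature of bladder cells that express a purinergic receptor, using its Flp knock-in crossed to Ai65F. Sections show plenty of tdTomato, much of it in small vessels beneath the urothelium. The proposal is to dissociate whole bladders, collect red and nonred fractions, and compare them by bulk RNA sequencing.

This sort could give me a convincing vascular signature unrelated to the receptor, because Ai65F alone can make tdTomato in bladder vessels. I will presume those cells are background, but since the evidence is only qualitative, I will first examine bladders lacking Flp, with reporter dosage, preparation and detection matched. If their vessels also fluoresce, I will gate out vascular cells from both fractions and probe them separately for receptor RNA. I must also check individual nonred cells for the transcript, as this cross could leave most expressing cells in my comparison fraction.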